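When can you trust a negative result?

A sensitive metal stain can leave brain sections blank although mass spectrometry finds silver or mercury there. The stain probably develops only certain inorganic deposits, leaving other chemical forms uncounted.

On protein blots, antibodies can strongly stain a free HIV envelope subunit yet miss what appears to be the uncut precursor containing it. Nobody knows why, but the pattern is shared: detecting one form doesn't guarantee detecting another.

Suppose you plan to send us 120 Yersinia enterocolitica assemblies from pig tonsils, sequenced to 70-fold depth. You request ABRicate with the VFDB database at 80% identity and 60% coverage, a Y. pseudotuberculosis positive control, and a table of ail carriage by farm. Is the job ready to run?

Your control tests one version of the target while your samples hold another, and a narrow detector can pass the first and overlook the second. Y. pseudotuberculosis ail corresponds to the stainable deposit or free subunit, and your isolates' gene to the unseen form. Farms with carriers could appear to have none.

We would amend the request. At these settings, the screen can miss ail in every Y. enterocolitica carrier while finding other virulence genes and passing your control, probably because its reference is too divergent. Add a known biotype 4 carrier and use identical settings. If it gives no hit, your negatives are uninformative. Before reporting absence, also ask us to annotate the assemblies with Bakta and align candidates to Y. enterocolitica ail.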